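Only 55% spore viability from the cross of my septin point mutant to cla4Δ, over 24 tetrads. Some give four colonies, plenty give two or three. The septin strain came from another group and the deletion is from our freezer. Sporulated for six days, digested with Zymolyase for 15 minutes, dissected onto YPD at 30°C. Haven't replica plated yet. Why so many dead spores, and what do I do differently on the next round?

The double mutant is probably dead, since Cla4 helps assemble the septin collar and synthetic lethality is common in these crosses. For unlinked genes that predicts 75% viability, with four, three and two survivors in a 1:4:1 ratio, so 55% suggests a second loss as well.

Replica plate now, score the deletion marker and septin allele, and infer the dead spores' genotypes. Look at them under the microscope too: elongated microcolonies suggest a septin defect, while unbudded spores suggest damage or failed germination.

- If doubles are missing and septin singles are scarce, 30°C is probably too warm for the allele. Germinate at 23°C for five days, which may also recover doubles.
- If wild-type spores die too, suspect a background mismatch or aneuploidy. Cross each parent to your wild type, then backcross the offender or remake the allele in your background.
- If those control crosses are also poor, suspect handling. Cut digestion to 5 to 10 minutes and check with a wild-type diploid. Six days of sporulation is fine.

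Next round, dissect about 40 tetrads, split between 23°C and 30°C. If doubles still never appear, put the wild-type septin gene on a URA3 CEN plasmid in the diploid and dissect again. Doubles that grow with the plasmid but fail on 5-FOA confirm synthetic lethality.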